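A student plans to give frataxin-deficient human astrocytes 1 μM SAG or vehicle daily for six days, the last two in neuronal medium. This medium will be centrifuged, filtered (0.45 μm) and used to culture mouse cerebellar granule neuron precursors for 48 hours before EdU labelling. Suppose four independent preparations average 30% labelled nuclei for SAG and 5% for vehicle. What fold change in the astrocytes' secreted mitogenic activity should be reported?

Dividing 30% by 5% gives a sixfold increase in labelling, but attributing this to the astrocytes requires that their secretions be the only relevant difference between the media. SAG was added during both days of conditioning, and a small dissolved molecule is removed by neither centrifugation nor a 0.45 μm filter.

Could enough remain to matter? Granule neuron precursors proliferate strongly in response to Hedgehog signalling, and SAG activates their Smoothened directly at roughly nanomolar to tens of nanomolar concentrations. Even a 90% loss from one dose would leave 100 nM. Carryover could therefore explain the whole increase, and it would recur in all four preparations.

The student should wash the astrocytes thoroughly, condition fresh medium without SAG and check for residual drug. Vehicle-conditioned medium spiked with the same residual concentration would provide the proper comparison.

No fold change in secreted mitogenic activity can be reported. The result shows only that SAG-containing conditioned medium gave six times the EdU labelling, quite possibly through the drug alone.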